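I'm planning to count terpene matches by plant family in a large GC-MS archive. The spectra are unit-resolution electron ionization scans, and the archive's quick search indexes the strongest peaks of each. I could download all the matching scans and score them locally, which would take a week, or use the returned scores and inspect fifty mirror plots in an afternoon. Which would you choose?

The afternoon route lets a partial description decide identity. Where many things have their main features in common, that tends to overcount, probably because contrary evidence lies in the part ignored.

This happens with fast MS/MS searches such as FASST. For your archive it's only a suspicion, but terpenes share many major ions, so you could assign them to too many families. Fifty plots wouldn't clean up the rest.

I'd take the week, treating quick hits as candidates to be rescored on their original spectra. Begin with a random subset, using unfiltered peaks, the archive's intensity scaling and a tolerance suited to unit resolution. If the archive already scores full spectra, your values should agree with its own, and you can stop. Otherwise, rescore every hit, set your cutoff from borderline mirror plots, and count families only among those that pass.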